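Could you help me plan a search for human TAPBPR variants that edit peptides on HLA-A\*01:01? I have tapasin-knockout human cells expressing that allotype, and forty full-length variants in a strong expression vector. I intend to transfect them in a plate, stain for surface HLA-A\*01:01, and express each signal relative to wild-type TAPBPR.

Your constructs are intracellular and overexpressed, which may let defective editors pass. With HLA-A\*02:01 in tapasin-knockout Expi293F cells, that format rescues even with TN6, the mutation that disrupts binding to folded MHC-I. Fusing the luminal domain to the HLA-G transmembrane domain fixes this there. However, the wild-type fusion does not rescue HLA-A\*01:01, although some improved variants do, so you need a different positive control.

1. Move your variants onto the HLA-G anchor.
2. Find an improved fusion that rescues your allotype, and check that its TN6 version does not at matched expression.
3. Run both controls and empty vector beside the panel. At 24 hours, measure surface MHC-I along with total and surface TAPBPR.
4. Calculate (variant − vector)/(active control − vector). Using wild type would mean dividing by roughly zero.
5. Confirm hits by fluorescent peptide loading onto HLA-A\*01:01 with purified ectodomains, comparing slopes of apparent rate against concentration.

Failure to rescue will not prove a variant inactive. Choose your editors by purified-protein exchange until the controls in step 2 separate.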